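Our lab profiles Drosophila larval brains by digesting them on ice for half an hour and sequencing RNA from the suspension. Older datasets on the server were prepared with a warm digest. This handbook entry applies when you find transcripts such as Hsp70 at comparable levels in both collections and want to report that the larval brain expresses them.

1. Record their origin as unresolved, because chilled cells can still induce heat shock and cold-specific genes. Evidence is limited, so test your tissue.
2. Digest replicates with 10 mM 4-thiouridine for 30 minutes in darkness to mark new RNA. Include unlabeled digests for background.
3. Label intact larvae equally long and homogenize their brains immediately, because rapid turnover also produces labeling.
4. Alkylate with iodoacetamide, quench with DTT, and sequence, so labels appear as T-to-C conversions.
5. Divide each gene's conversions by reference Ts sequenced. High rates confined to labeled digests indicate induction.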